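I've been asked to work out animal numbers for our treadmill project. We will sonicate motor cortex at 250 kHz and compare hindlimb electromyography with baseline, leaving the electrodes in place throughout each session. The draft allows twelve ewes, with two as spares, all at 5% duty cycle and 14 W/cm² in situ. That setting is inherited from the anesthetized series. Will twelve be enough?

I'd normally fret about variation in electrode placement, but each recording has its own baseline with the electrodes unmoved. What bothers me is that the head count assumes that a dose accepted under anesthesia will be usable without it. An unconscious animal can't show that it is disturbed, so that assumption tends to overstate how many subjects will give clean data.

In sheep the shortfall is large. Most shake their heads or lurch at this intensity, despite negligible heating and normal histology, and the reason isn't known. Two spares wouldn't cover that. I would lose most of the flock to exclusions, or mistake their movements for a brain response.

I'll budget for individual titration instead. Each ewe gets about ten seconds of sonication, repeated at lower intensities until she carries on undisturbed. I expect roughly 5 W/cm² in situ, with the odd animal near 1.5. Suppression is still detectable at tolerated doses, but I should plan around an amplitude drop of only 4–8%, an estimate from a single laboratory. I'll calculate the numbers from that and our own baseline variability, with off-target sessions matched to each ewe's final intensity.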